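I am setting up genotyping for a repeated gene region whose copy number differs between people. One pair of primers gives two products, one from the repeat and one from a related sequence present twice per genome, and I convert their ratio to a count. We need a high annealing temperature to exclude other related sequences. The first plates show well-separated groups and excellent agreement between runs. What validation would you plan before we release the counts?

Plan to measure the same DNA at other sites in the repeat. More runs with these primers only establish precision. At stringent annealing temperatures, a variant beneath a primer can stop one copy amplifying, so the sample lands neatly in the group below its true count every time. Pseudogene targets are particularly exposed.

Use multiplex ligation-dependent probe amplification, or about three ratio assays with separate primer sites and different references, preferably in functional genes. Include samples with excellent confidence scores. Tabulate the signed differences, and look for a subset that is one lower in a single assay. Do not average those away. Amplify them with flanking primers, clone and sequence the products, and test whether variant clones fail under your conditions while normal clones amplify.

How often this happens depends on your primers and population, so only your own comparison will give the rate. Until the markers agree, release the observed integers as assay-specific estimates, such as "3 detected, 4 not excluded", and do not add a copy on suspicion.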